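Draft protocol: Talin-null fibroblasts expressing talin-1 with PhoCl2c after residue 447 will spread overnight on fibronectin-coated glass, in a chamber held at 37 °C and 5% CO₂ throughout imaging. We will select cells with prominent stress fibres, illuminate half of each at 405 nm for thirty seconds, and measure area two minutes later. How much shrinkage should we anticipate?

Comments: Cooling on the stage could alter spreading, but the chamber prevents that. More consequential is the reliance on a taut link parting quickly once triggered. Being under force doesn't establish how fast something releases, and a link that persists makes its own contribution look small.

Expect no collapse, even in these contractile cells, and hence an underestimate of talin's role. For undetermined reasons, both PhoCl versions fail in talin at intensities around 1,000 mW/cm². Scattered retractions would probably be photodamage. Revise as follows.

1. Replace the insert with a two-chain AsLOV2-Zdk2 junction, which supports talin-scale tension for minutes when unlit.
2. Select V416L, since slower rebinding makes disruption more reliable.
3. Label the head with mCherry and the rod with YPet, and image at 561 and 514 nm.
4. Give repeated 458 nm pulses from about 3 mW/cm², treating a light-insensitive control identically.
5. Measure area against baseline, expecting the lit half to collapse within tens of seconds while unlit adhesions remain.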